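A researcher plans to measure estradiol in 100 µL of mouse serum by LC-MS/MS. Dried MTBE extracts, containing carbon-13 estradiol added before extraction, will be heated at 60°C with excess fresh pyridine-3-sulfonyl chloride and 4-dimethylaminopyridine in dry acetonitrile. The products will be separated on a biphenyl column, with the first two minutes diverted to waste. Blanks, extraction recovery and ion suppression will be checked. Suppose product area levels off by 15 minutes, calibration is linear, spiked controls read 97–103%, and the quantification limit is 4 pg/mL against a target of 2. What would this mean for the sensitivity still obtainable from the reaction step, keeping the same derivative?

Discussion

Moving from 4 to 2 pg/mL requires roughly twice the signal at constant noise, so the reaction can close the gap only if about half the estradiol, or more, is missing from the measured product. The linear calibration and 97–103% accuracy cannot settle that. Labelled estradiol shares every chemical fate of the analyte, so the ratio would hold even at poor yield.

Slow conversion is an unlikely limit, since the area stops rising by 15 minutes. Hydrolysis of the reagent is also unlikely to starve the reaction, given a fresh excess and dry solvent. DMAP ionizes strongly and could suppress the signal, but it should mostly leave with the diverted early flow, and the suppression check would reveal any tail.

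DMAP's effect on selectivity is harder to dismiss. Estradiol has two hydroxyls, and the intended derivative carries one sulfonyl group, on the phenol. In the usual aqueous bicarbonate conditions, the phenolate reacts while the 17-alcohol is largely spared. Hot, dry acetonitrile with DMAP and excess sulfonyl chloride can sulfonylate secondary alcohols too. The intended product, at m/z 414, could therefore pass on to the bis-sulfonate at 555, or to its elimination products, all invisible in the monitored transition. Continued conversion would eventually lower the area, but a broad maximum, or a mixture frozen as the active reagent decays, can look like completion. Extraction recovery, measured against spikes derivatized the same way, would miss this loss.

The plateau thus shows that longer heating will not help, while leaving the yield unknown. Over-reaction is a credible risk, although whether it costs a full factor of two is quite uncertain. Before treating this step as exhausted, the researcher should derivatize equal aliquots by the present method and in acetone with aqueous bicarbonate without DMAP, comparing absolute areas after matched cleanup and looking for 555 in a concentrated standard. A near doubling would put 2 pg/mL within reach using the same derivative.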